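A marker that passes to bystanders gives them a false history. I have been reading about zebrafish larvae whose red muscle precursors are deliberately killed. After wounding, existing fibres can briefly turn red, probably by absorbing protein from the dying cells. Counting them as newly repaired credits the precursors with work they never did.

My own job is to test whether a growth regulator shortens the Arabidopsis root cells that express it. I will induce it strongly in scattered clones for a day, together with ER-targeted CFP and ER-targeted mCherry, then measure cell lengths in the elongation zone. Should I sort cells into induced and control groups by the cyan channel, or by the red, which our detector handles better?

Group membership here rests on possessing a protein. Wherever that protein can be handed on, bystanders join the wrong group. My clones are the precursors and their neighbours are the fibres, so sorting by red could put uninduced cells among the induced and dilute a real shortening.

Unlike the fish fibres, these neighbours need no wound. An ER-mCherry construct can produce some free mCherry that crosses plasmodesmata, leaving a gradient that resembles weak induction. ER-CFP stays within such root clones, a fact about that reporter which I could not have deduced. I will therefore sort by cyan. I will also inspect the faint red cells in thin, high-magnification sections, where borrowed mCherry should occupy the nucleus and cytoplasm, in contrast to the clones' ER pattern.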